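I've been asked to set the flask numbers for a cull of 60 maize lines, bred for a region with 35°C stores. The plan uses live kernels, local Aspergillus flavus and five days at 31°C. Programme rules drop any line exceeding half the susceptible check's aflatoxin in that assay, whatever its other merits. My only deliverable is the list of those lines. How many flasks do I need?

Diverse lines under one temperature make me pause, because a common setting can favour those it suits. Indeed, kernels resistant at 31°C can be fully susceptible at 35°C, probably through weakened defences, so passing this assay wouldn't establish a good parent.

But could that change my list? A line over the limit at 31°C is out however it behaves in heat, and a line under it doesn't belong on the list. Some survivors may well be heat-sensitive, but I am certifying none of them.

I'll run at 31°C alone. Sixty lines plus resistant and susceptible checks, in triplicate in two runs, makes 372 flasks.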